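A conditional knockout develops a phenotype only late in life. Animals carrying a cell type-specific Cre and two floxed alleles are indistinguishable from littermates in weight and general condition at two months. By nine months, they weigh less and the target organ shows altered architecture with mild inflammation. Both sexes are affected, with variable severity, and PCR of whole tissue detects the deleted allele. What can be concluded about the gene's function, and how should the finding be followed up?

The finding suggests that the gene helps maintain the organ, but doesn't establish that it acts only late or directly controls inflammation. Normal weight at two months can hide tissue disease, and whole-tissue PCR shows only that some cells recombined.

Most likely, an early cellular defect accumulates until compensation fails. Alternatively, deletion may spread with age or reach other cell types, Cre itself may be toxic, or disease may need a second insult such as microbial exposure.

I'd first examine the organ at two, five and nine months, starting with about six mice per sex and genotype. Use blinded histology with markers of cell identity, death, proliferation and immune infiltration. Include floxed littermates and age-matched Cre-only mice, since disease in the latter implicates the driver. Target cell abnormalities preceding inflammation favor a primary defect there.

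In the same tissue, measure loss by immunostaining or in sorted cells, and add a Cre reporter if specificity is uncertain. Check neighboring cell types at each age too, since a constitutive Cre model that is specific at two months may not be at nine, even if its effects stay within one organ. Compare severity with deletion efficiency, cage and litter, and measure food intake to help explain the weight difference.

Then profile the target cells at the earliest abnormal stage, before inflammation dominates expression. Inducible adult deletion can separate development from maintenance, while a mild challenge in young mice may expose the defect without a nine-month wait.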